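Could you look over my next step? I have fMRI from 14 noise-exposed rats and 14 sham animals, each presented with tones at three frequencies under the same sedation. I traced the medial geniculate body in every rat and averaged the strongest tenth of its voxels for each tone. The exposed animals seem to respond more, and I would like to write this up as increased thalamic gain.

First find out whether the increase survives different boundaries. Tracing can affect one group more than another, although the evidence is thin and comes from humans.

Retrace blind to exposure, and add a shared atlas mask. Within each, take the top 10% of voxels both by each tone's t-statistic and by one all-tones F-test. Estimate the group difference and confidence interval all four ways. Then, holding selection constant, compare each rat's traced-minus-atlas amplitude between groups. Claim an increase only if its direction and rough size agree across outlines. Otherwise, call it method-dependent.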